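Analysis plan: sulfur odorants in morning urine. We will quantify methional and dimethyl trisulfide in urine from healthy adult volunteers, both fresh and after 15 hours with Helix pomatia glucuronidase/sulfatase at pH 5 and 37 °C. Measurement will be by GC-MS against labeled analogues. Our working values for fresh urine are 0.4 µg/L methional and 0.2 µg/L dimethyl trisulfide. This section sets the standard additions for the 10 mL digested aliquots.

Digests will receive their own standard mixture. Although neither compound has an obvious conjugation site, treatment can raise methional about 11-fold and dimethyl trisulfide about 16-fold, so spikes matched to fresh urine would leave digests above calibration.

Each spike will equal untreated concentration × urine volume × expected increase, giving 44 ng of labeled methional and 32 ng of labeled trisulfide, added after incubation. Calibration will span analyte-to-standard ratios of 1:5 to 5:1. Because these factors rest on limited evidence, we will pilot several individual urines and adjust toward 1:1.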